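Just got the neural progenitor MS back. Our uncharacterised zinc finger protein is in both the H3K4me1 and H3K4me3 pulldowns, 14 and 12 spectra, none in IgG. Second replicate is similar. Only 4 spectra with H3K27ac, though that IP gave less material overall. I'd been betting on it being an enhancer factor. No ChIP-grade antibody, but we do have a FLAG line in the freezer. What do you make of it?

It looks reproducibly associated with chromatin, but these data don't distinguish enhancers from promoters. Counts of 14 and 12 are effectively equal. The protein could bind both, or sit mainly near promoters, where H3K4me1 flanks H3K4me3 and one fragment can carry both marks. Your enhancer bet remains open, and four spectra from a weak H3K27ac IP are little evidence against it.

I'd thaw the FLAG line and map it directly.

- Check for full-length, nuclear protein after differentiation to progenitors, since transgenes can silence. Aim for near-endogenous expression, because excess protein tends to turn up at open promoters.
- Run anti-FLAG CUT&RUN on about 500,000 cells per reaction, from two independent differentiations, with untagged cells as the negative control. Include H3K4me3, H3K4me1 and H3K27ac, and aim for 5 to 10 million read pairs each.
- Compare the fraction of peaks within 1 kb of a start site with the fraction at distal H3K4me1 sites, using accessible regions as background if you have ATAC data.

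Mostly distal peaks with H3K27ac would support active enhancers, while H3K4me1 without it would suggest primed or poised ones. If CUT&RUN gives little signal, try crosslinked FLAG ChIP-seq with 10 to 20 million cells. Run a motif search either way, as a strong central motif would suggest that it binds DNA directly.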